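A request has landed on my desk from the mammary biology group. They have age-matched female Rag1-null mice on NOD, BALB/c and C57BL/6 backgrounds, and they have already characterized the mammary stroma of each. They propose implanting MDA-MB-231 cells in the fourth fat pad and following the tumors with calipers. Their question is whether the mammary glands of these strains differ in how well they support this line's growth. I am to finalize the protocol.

I should go ahead with the fat pad design as proposed. A second site becomes necessary when someone wants to know whether background matters in general, or wants to choose hosts for work elsewhere in the body. Strains that look alike in the fat pad can differ in the flank, and the flank can miss a stromal effect that appears in the fat pad. Here, however, the question concerns growth in the mammary gland itself. A flank difference would not change the answer, so those extra mice are unnecessary.

My protocol has five steps.

1. I will run a small fat pad pilot to confirm engraftment, settle the timing and estimate the variance of log volume. The group must name the smallest strain ratio they care about so that I can choose group sizes.
2. I will implant 2.5 million cells in 100 µL of phosphate-buffered saline into the fourth fat pad, using one cell preparation and mixing the order of strains. I will omit Matrigel unless engraftment requires it, because added matrix might obscure stromal differences.
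3. I will measure for four weeks, within our humane limits, and calculate volume as length × width²/2. The main comparison will fall around day 21, subject to the pilot, since ulceration and necrosis become concerns above roughly 500 mm³.
4. I will fit log volume against strain, time and their interaction, with mouse as a random effect. If we score histology, I will nest images within tumors.
5. I will report strain ratios with confidence intervals and state the line, site, dose and time beside them.

If the intervals exclude any difference large enough to matter, I will write that these hosts support similar tumor sizes in the fat pad under these conditions. That would answer what the group asked.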